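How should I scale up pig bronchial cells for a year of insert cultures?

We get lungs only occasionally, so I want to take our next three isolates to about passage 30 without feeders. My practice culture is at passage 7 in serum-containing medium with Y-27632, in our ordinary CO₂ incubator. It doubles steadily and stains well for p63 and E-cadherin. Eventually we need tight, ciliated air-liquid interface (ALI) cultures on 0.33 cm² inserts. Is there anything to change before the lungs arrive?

Best answer: The detail that matters is your ordinary incubator, which would mean thirty passages in ambient oxygen. Pig airway cells with that history reach confluence on inserts, then almost always round up and detach within about two weeks at ALI. Lowering oxygen or supplying Y-27632 at that stage will not save them. Your growth and staining checks cannot warn you, because they look the same in cells that will succeed.

Expand at 2% O₂ and save ambient oxygen for differentiation. Basal cells may naturally see less oxygen than the airway surface, although the mechanism is unknown.

1. From the day of isolation, keep the new cells in a humidified 37 °C incubator at 2% O₂ and 5% CO₂, with the balance nitrogen.
2. Grow them on collagen I in 3:1 DMEM:F12 with 10% serum, standard cFAD supplements and 10 µM Y-27632. Mixed shapes are normal until passages 10 to 13. Freeze vials periodically.
3. Seed at 200,000 cells/cm², which is 66,000 per insert for you, and allow two to four days for confluence.
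4. Feed differentiation medium from below only, at ambient oxygen. Keep Y-27632 in it, since late-passage layers tend to develop gaps otherwise.
5. Pilot each donor at your working passage for at least three weeks, with and without inhibitor. Calculate resistance as (sample ohms − blank ohms) × 0.33 cm². Good layers can hold above 1,000 Ω·cm², whereas detachment and a fall to baseline by day 14 signal failure.
6. Stain separately for cilia and mucins, expecting less of both than in young cultures.

Those pilots matter because the evidence comes from one laboratory with few replicates. The passage at which failure starts is unknown, and 2% is a supported starting value that has not been optimized.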